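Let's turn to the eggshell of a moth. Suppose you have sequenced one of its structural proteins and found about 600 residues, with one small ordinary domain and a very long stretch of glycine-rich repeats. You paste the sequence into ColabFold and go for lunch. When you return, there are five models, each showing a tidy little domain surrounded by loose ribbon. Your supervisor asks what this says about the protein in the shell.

A quick answer of "mostly disordered" could mistake a failed search for a property of the protein. ColabFold finds sequences with MMseqs2, which can align your little domain while leaving the repeats nearly empty, probably because it suppresses matches with biased composition. AlphaFold2 then tends to draw coil. And why do five models agree? They all read the same alignment.

So here is the habit I want you to form. At each residue, count the sequences that have no gap there. The total won't do, because they could all be sitting on one domain. If the repeats are bare, run Jackhmmer before you give up on them. It can bring back hundreds of times more sequences.

Leave the repeats unmasked, or you throw away what you came for. Our protein fits in one piece, but above about 1,000 residues you would divide it, keeping domains whole. Search UniRef90, small BFD and MGnify, and merge the results. Begin with at least 50% query coverage and 20% identity. Now count again and compare. Did the repeats gain depth? Did the small domain lose its homologues? If it did, lower the coverage threshold.

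Next, predict five models with eight ensemble passes. Those resample the alignment, so don't confuse them with recycles. Relax with Amber, then compare topology between models, independent runs and any other repeat domains. Report both searches, giving depth and pLDDT by domain.

Suppose one fold keeps returning. Keep it as a hypothesis, even at a pLDDT around 50, and say that it depends on the alignment. Experience with this approach is narrow, the new hits may share only composition, and AlphaFold2 can invent solenoids. Test it against diffraction, chemical shifts or electron microscopy from assembled shell material. Circular dichroism alone won't decide, because polyglycine-II can look like disorder.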